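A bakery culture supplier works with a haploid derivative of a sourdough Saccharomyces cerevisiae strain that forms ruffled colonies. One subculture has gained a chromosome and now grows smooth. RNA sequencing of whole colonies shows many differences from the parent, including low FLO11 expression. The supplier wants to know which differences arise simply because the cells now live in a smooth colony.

**1. What would most people try first, and why does it fall short?**

They would delete FLO11 and attribute the shared changes to smoothness. However, that deletion alters many genes, including its own regulators TEC1 and MGA1, while losing structure can alter very few. Two strains short of Flo11 may match for reasons unrelated to shape.

**2. What should the supplier compare?**

It should sequence the parent, the subculture and two independent isolates each of cis3Δ and flo11Δ. Support for cis3Δ comes from one background, so it must confirm that this mutant is smooth and retains most FLO11 expression. It should calculate log2 fold changes against the parent, excluding the extra chromosome from normalization and subtracting one from that chromosome's values.

**3. How should it read the results?**

The smooth mutant with the smallest response best estimates the effect of shape. Changes of similar size in all smooth strains are candidate morphology effects. Those shared only with flo11Δ are consistent with reduced Flo11, and those unique to the subculture suggest other effects of its genotype.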